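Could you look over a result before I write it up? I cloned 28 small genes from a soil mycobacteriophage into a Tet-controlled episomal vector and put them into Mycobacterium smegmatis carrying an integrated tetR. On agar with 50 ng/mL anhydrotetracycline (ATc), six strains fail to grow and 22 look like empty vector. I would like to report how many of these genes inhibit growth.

Reporting six could undercount the inhibitors. ATc may leave some TetR repression in place, keeping a protein below its inhibitory threshold even with extra inducer or less repressor.

Electroporate equal amounts of all 28 plasmids into cells lacking TetR, and divide each one's colonies per microgram by the empty vector's. Confirm that the same preparations transform your TetR strain normally without ATc. Expect inhibitors to drop roughly a thousandfold or more, while tenfold alone is unconvincing. Start with a ratio cutoff near 0.01, and count every gene that is reproducibly positive in either assay.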